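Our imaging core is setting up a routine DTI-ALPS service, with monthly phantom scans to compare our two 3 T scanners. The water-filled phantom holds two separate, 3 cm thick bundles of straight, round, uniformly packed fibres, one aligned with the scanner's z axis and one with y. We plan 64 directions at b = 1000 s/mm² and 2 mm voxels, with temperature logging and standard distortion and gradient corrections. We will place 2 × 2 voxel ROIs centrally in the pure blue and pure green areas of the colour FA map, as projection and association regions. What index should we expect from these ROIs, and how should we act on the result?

The index is the mean of Dxx in the two regions divided by the mean of Dyy in the projection region and Dzz in the association region. With projection fibres along z and association fibres along y, all four terms are perpendicular to their fibres. Round, uniformly packed fibres should give equal diffusivity in both transverse directions, so I expect 1. Each bundle contributes equally to numerator and denominator, so this holds even if their packing densities differ.

I should consider whether the fibres do anything besides hinder diffusion. Their susceptibility differs from water's, producing internal gradients in the y bundle, which lies across the main field. That can lower signal and bias apparent diffusivity, but around round fibres the effect should average nearly equally over x and z, leaving the ratio almost unchanged. Temperature scales the terms together and is logged anyway.

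Distortion correction interpolates neighbouring voxels, which could mix in free water or edge ringing. However, a central 4 mm ROI in a 30 mm bundle has about 13 mm of clearance. Misalignment could leak axial diffusivity into a transverse term, but it grows as the squared sine of the angle, under 1% of the axial-radial difference at 5 degrees, and choosing pure colours excludes gross tilt. Four voxels will give some scatter, although 64 directions at this b value should keep it modest, and the monthly repeats will measure it.

A gradient calibration difference between axes would not cancel. A 1% amplitude error on x shifts the index by about 2%, but that is exactly the sort of scanner bias I want this phantom to reveal.

I see no material risk in the design, so I would go ahead as planned, expecting about 1.0 on both scanners. I would treat a persistent departure or scanner difference beyond the repeat scatter as a technical bias to investigate before pooling patient data.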